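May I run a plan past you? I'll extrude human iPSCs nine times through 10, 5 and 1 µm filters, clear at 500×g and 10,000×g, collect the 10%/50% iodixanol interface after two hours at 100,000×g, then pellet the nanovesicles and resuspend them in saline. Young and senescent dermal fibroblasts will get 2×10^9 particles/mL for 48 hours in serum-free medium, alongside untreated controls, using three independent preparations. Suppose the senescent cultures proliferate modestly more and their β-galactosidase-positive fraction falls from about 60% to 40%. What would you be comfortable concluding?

I'll put the amounts side by side. At roughly 150 nm across, 2×10^9 vesicles weigh a few micrograms, against about a milligram of amino acids per millilitre of medium, so simple feeding is implausible.

Extrusion certainly releases cellular proteins, but most soluble ones should stay above the interface, and pelleting removes more. Aggregates and bound growth factors may persist, which limits attribution to vesicle cargo without undermining an effect of the preparation.

Could β-galactosidase-negative cells simply outgrow the rest? Starting with 60 positive and 40 negative cells, reaching 40% requires the negatives to grow to 90, a 50% rise in total number. That is demanding in 48 serum-free hours. A modest 15% rise would give only about 52%, so dilution probably explains part of the change, with reduced staining or loss of positive cells supplying the rest.

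I would be comfortable concluding that the preparation modestly improves proliferation and reduces a senescence-associated marker under these conditions. I would not yet claim that arrested cells were rejuvenated or that vesicles alone were responsible. Absolute counts with EdU labelling, p16 or p21 measurements after washout, and a vesicle-depleted control would address those stronger claims.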